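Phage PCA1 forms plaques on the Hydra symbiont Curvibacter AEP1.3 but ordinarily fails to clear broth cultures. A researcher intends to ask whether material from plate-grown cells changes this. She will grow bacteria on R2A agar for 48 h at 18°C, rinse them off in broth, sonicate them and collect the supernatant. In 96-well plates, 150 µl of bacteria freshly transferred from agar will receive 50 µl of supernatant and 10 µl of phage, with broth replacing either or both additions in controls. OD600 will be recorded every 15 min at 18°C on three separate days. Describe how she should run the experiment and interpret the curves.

The question is whether the extract changes what the phage does, so she needs four conditions: bacteria alone, with phage, with supernatant, and with both, each at 210 µl. She should sonicate on ice, filter the supernatant to remove surviving cells, and fill all wells from one bacterial suspension, at about OD600 0.2, with a fixed phage dose. Each plate should carry several wells per condition and cell-free blanks, with readings continuing for at least 24 hours. The three days are her independent replicates.

A sonicate could inhibit the bacteria by itself, and a lower OD might then resemble lysis. However, the supernatant-only wells receive the same dose of the same extract, so any such reaction will appear there too. It cannot be mistaken for a phage effect as long as she compares the combination with those wells.

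She should therefore subtract the blanks and measure the effect of phage twice, as phage versus bacteria alone, and as phage plus supernatant versus supernatant alone. If the two effects are similar, the extract has made no detectable difference. If supernatant alone lowers growth and adding phage changes nothing, it is simply inhibitory. If phage produces a clearly larger fall in the presence of supernatant on all three days, especially a decline from an earlier peak, material from plate-grown cells promotes killing by PCA1 in broth.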